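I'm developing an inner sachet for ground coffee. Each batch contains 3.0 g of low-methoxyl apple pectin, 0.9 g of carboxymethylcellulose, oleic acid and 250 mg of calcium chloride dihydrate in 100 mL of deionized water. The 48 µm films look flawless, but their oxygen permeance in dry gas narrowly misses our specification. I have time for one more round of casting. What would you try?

Swap the chloride for 318 mg of anhydrous calcium propionate, which supplies equal calcium. Your present salt lowers the casting pH to around pectin's pKa of 3.5, where only half its carboxyl groups are charged. Propionate lifts it toward 4.8 and can reduce oxygen permeance, probably because more groups can form calcium bridges. Look for pH 4.4–5.0 in the cooled mixture. Findings vary among labs, so cast both recipes in replicate and compare permeance times thickness at the humidity the sachet will meet.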